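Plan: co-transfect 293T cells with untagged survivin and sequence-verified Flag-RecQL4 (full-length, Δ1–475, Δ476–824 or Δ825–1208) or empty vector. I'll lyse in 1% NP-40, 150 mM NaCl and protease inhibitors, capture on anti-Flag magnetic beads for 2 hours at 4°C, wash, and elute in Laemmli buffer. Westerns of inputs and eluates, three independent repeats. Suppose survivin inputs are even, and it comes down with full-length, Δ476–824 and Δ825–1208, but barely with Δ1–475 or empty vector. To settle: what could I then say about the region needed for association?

Anti-Flag beads recover survivin through the bait, so each survivin band reflects both the association and the amount of RecQL4 captured. Could Δ1–475 simply be scarce? To explain a fall to near background, it would have to be recovered at a small fraction of the level of the other constructs. That is not especially likely, since the deletion removes a largely disordered region and leaves the helicase core and C-terminal domains essentially intact. A shortage that large would also be obvious in the Flag signal on the input and eluate westerns already planned, so it needs no extra experiment.

With that bait band present at comparable strength, I can say that residues 1–475 are required for efficient association with survivin under these conditions, while 476–824 and 825–1208 are each dispensable. Even survivin inputs exclude differences in its supply, and the empty vector shows that little sticks to the beads. This maps a requirement for association in cell lysate. Whether the N-terminus is sufficient, or contacts survivin directly, is a separate question.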